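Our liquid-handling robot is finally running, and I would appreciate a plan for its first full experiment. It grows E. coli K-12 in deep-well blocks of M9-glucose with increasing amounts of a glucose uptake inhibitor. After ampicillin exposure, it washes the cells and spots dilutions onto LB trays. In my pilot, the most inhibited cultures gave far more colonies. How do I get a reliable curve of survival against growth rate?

Change the recovery step first. Rich agar can lose wall-damaged survivors, perhaps fiftyfold at your fast end and hardly at all at your slow end, making the curve too steep.

Have the robot restore washed samples to their original volume in their own treatment medium, keeping the inhibitor and omitting ampicillin. Make at least three tenfold series in that medium, long enough to end in sterile wells. Incubate at the growth temperature with evaporation controlled until no new wells grow, allowing for lag plus about 28 doublings.

Convert the positive wells to viable counts with a most probable number table, then divide by pretreatment counts made identically. The standard error in log₁₀ units is about 0.58/√n for n wells per dilution, so use eight if you can, along with independent cultures.

Spot the same suspensions too, and compare liquid and colony counts at every inhibitor level. They should match before treatment. If their ratio varies afterward, build the curve from liquid counts. The fiftyfold figure rests on limited evidence and cannot be used to correct your pilot.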